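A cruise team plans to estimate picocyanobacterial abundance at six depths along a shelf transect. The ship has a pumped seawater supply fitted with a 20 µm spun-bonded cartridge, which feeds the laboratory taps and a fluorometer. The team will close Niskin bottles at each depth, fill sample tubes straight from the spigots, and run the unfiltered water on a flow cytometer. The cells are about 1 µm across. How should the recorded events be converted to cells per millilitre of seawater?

Follow a cell from the sea to the detector. If the water holds C cells per millilitre, and a fraction r survives any prefiltration, then an analysed volume V yields an expected count N = C × r × V. Rearranging gives C = N / (r × V).

The usual calculation sets r to one. That goes wrong when cultured Synechococcus is counted downstream of a 20 µm cartridge, whether spun-bonded or pleated. Despite the generous rating, r is then only about one half to two thirds. Anyone counting small cells from this ship's taps would have reason to try a 35 µm pleated polypropylene cartridge and compare its recovery with that of a 5 µm track-etched membrane.

Here, however, the water goes from bottle to tube to cytometer. The cartridge belongs to a separate supply and never touches the sample, so r is one. Dividing by a smaller value would inflate every abundance. The team should calibrate the analysed volume as usual and report C = N / V, with no correction for prefilter loss.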